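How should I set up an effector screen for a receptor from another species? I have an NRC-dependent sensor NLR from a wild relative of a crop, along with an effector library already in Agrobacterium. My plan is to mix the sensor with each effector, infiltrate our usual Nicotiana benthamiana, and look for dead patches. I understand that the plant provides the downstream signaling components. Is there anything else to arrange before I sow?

Sow nrc2/3/4 knockout plants too. The NRC helpers that wild type provides can be activated by a foreign sensor with no effector present, in which case every patch dies. This can happen with a genuine resistance gene, and a weaker promoter may not cure it. The remedy is to remove those helpers and supply one that stays quiet with your sensor.

1. Express the sensor alone in both genotypes. Death confined to wild type points to the resident NRCs. If the sensor is quiet and functional in wild type, your original plan is fine.

2. Otherwise, clone the donor species' NRCs and their N. benthamiana counterparts under 35S.

3. Test each helper in the knockout, with and without the sensor, and choose one that causes no death either way. Begin with donor NRC2 if your sensor uses NRC2. This is the crucial test, because even a donor helper can fire without an effector.

4. Confirm that your choice supports death with a known compatible sensor and effector, since a broken helper also looks quiet.

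5. Infiltrate knockout leaves with sensor, chosen helper and one effector in every test spot. Start at OD600 0.2 and score after three days. Wild type will not do, because its own helpers remain active whatever you add.

6. Include sensor plus helper as the negative control and the known pair plus helper as the positive control. Retest each hit with an unrelated sensor and the same helper, which should give no death.

7. Infect stable transformants before claiming resistance.

If the donor tolerates agroinfiltration, screen there first and bring forward only effectors that kill resistant but not susceptible accessions. Helper replacement has been demonstrated only on such shortlists and with very few sensors, so let your pilot decide whether you need it.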